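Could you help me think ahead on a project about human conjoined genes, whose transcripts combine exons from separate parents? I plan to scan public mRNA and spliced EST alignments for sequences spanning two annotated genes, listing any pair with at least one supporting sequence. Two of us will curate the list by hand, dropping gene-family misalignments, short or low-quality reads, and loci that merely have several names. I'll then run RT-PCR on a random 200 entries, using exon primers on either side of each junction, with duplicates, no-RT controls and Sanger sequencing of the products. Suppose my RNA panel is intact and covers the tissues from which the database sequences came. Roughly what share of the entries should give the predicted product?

The first question is whether a single database sequence is adequate evidence. Library construction can create chimeras, because ligase joins unrelated cDNAs and reverse transcriptase can switch templates. Such accidents, however, mostly join abundant transcripts from unrelated locations. They rarely join neighbouring genes, on the same strand and in genomic order, exactly at splice sites. A scan for spliced alignments spanning two genes selects for that arrangement, and curation removes the main remaining mimic, misalignment between paralogues. Artefacts would have to make up a large part of the list to spoil the yield, and are probably a small minority. Most entries should reflect real readthrough and splicing.

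The same enzymes could also manufacture a junction during validation. No-RT controls reveal genomic DNA, but not template switching or the annealing of incomplete PCR products. Both processes favour shared sequence, though, and are unlikely to recreate a particular exon boundary between unrelated parents. Sanger sequencing distinguishes these products, and misprimed bands, from the predicted junction.

Losses are more likely than false confirmations. Oligo(dT) priming underrepresents junctions far from the tail, poly(A) selection discards unfinished transcripts, and heating during DNase inactivation can fragment RNA if magnesium is present. Readthrough transcripts are often scarce and subject to nonsense-mediated decay, so these losses matter for some entries. Still, targeted PCR is far more sensitive than the shallow EST sampling that found them, and the panel covers the source tissues. Random priming, short amplicons and a second primer pair for failures should keep the shortfall modest.

Most entries should therefore confirm. A rough planning figure is 80%, or about 160 of 200, with 70–85% unsurprising. Failures should concentrate among single-EST entries and tumour-specific transcripts, and some successes will show additional splice forms. Confirmation establishes that the joined RNA exists, without showing that it is abundant or functional.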